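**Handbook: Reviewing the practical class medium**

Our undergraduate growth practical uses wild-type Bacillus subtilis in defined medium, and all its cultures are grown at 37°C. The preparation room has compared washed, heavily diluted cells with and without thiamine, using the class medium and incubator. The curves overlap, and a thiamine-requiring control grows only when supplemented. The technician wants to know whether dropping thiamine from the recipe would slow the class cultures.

A hasty note saying "thiamine never helps" would overreach, but this decision is straightforward.

1. Match the test to the use. A vitamin that cells can make may help only away from their optimal temperature. Labs report mixed results, so check directly if the temperature ever changes. This class uses only 37°C, which was tested.
2. Fit ln(blank-corrected OD) against time during exponential growth, and compare doubling times as ln2/slope, because these measure speed.
3. If they agree, drop the thiamine. Other temperatures cannot affect this decision, so no further runs are needed.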